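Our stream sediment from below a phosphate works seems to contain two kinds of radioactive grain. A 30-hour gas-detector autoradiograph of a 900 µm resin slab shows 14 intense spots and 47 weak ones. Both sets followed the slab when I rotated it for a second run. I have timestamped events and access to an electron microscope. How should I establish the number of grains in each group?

Reporting 61 grains could turn bubbles into a second particle population. Slabs much thicker than 100 µm can carry surface air pockets that generate weak signals without radioactivity. They rotate with the slab, and energy spectra will not reliably separate them.

Your best evidence is when the counts arrived. For all 61 spots, cut the entire first run into 25 bins of 72 minutes and plot the share of counts per bin. Long-lived grains give level traces. A climb lasting roughly 4–10 hours before flattening suggests a pocket, while a decline suggests dust or electronics. Erratic traces are also suspect.

To allow for noise, sum (n − m)²/m over the raw bin counts n, with mean m. Compare this with chi-square on 24 degrees of freedom. If m is five or less, merge bins and reduce the degrees of freedom accordingly. Flatness with few events proves little.

Next, look for pits beneath rising spots and map the elements at steady ones. Thinning below 100 µm and rerunning can resolve doubts, but removes grains too.

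For each group, give steady, probably artificial and unresolved totals, stating the slab's thickness.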